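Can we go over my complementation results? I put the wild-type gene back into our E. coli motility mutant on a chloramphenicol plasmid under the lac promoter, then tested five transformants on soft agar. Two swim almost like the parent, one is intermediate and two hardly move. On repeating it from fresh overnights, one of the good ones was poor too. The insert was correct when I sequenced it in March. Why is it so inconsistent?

My best bet is that expression from the plasmid burdens the cells, so variants that have silenced or broken the gene take over to different degrees in each culture. A good clone turning poor on regrowth fits that well. The lac promoter is leaky, chloramphenicol selects only for the marker, and March's sequence doesn't tell you what is in these cultures now.

Next most likely is the wrong expression level. Too much of a flagellar or chemotaxis protein can impair swimming just as too little does, and uninduced lac expression varies with medium and growth phase. The third possibility is the assay, since soft agar is sensitive to moisture and inoculum, though that is unlikely if the parent's halos were consistent.

To tell these apart, miniprep good and poor cultures, including the one that changed. Digest them beside the March DNA and get whole-plasmid sequences, because the damage may be in the promoter or backbone. Also transform each prep into the fresh mutant. If poor swimming follows the plasmid, the plasmid has changed. If it doesn't, look to the conditions or the host, and restreak the mutant from its frozen stock.

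For the repeat, transform with the March DNA and grow at 30 °C with chloramphenicol and 0.4% glucose, ideally with lacIq present. Test six to eight fresh colonies, including small ones, and freeze stocks from those first cultures. Wash out the glucose, which represses flagellar genes too, and inoculate 2 µl at matched OD into same-day 0.3% tryptone agar at 30 °C. Try 0, 10, 50 and 100 µM IPTG, with the parent and mutant carrying empty vector on every plate. Measure halos at a fixed time, around 8 hours, since late flares can be suppressors.

If it still varies, put the gene under its own promoter on a low-copy vector or in single copy on the chromosome.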